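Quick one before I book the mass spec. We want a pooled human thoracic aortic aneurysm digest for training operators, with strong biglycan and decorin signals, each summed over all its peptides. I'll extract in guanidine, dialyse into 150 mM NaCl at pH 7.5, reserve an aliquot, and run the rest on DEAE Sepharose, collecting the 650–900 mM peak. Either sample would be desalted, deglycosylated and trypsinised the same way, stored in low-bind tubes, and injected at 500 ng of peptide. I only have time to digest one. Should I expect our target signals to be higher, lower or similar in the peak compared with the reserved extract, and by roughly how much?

At a fixed 500 ng injection, signal follows each protein's share of the digested material, so the comparison turns on composition. Anion exchange enriches proteoglycans because their sulphated chains hold them on the column after most proteins have eluted. The gain is large when the targets carry those chains, start as a minor fraction, and have few competitors in the collected peak.

Aortic biglycan and decorin largely carry chondroitin or dermatan sulphate and should bind at 150 mM NaCl. Dialysis out of guanidine without urea may precipitate some with other matrix proteins, but the aliquot is reserved afterwards, so both samples share that loss. Deglycosylation and storage are likewise matched.

Both targets are abundant in aorta, yet the extract also contains smooth muscle proteins, plasma proteins and other matrix components. A reasonable starting estimate is a few percent of soluble protein for the pair. Most of that background will flow through or elute well below 650 mM.

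The remaining competitors are chiefly versican and aggrecan, which can accumulate in aneurysmal media and have large cores. In cartilage, aggrecan would overwhelm such a fraction, but aorta has a much higher proportion of small proteoglycans. The salt window is less certain, since some decorin and biglycan may elute earlier. However, retention depends strongly on chain charge density, and the large and small species usually overlap. A rise from roughly 3–5% to 15–40% of peptide mass is therefore plausible.

Expect higher signals in the DEAE peak, roughly fivefold for each target, and digest that sample. The direction is likely, while the size is an estimate that could reasonably lie between twofold and tenfold. The main risk to the gain is partial elution below 650 mM, particularly of decorin.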